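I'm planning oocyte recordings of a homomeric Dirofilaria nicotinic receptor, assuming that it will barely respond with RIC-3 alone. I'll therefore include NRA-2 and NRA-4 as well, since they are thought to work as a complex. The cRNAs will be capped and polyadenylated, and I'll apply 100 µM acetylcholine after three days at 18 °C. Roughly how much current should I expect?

You're introducing two helpers as a unit on the strength of their natural partnership. Overexpression doesn't recreate the proportions or the other partners of a native complex, and an incomplete assembly crew may obstruct the job. Additional RNA might also compete for ribosomes.

So your NRA pair could give just a few nanoamperes where either protein would give a variable few tens, leaving you to think both useless. The pair does improve some receptors that already work, and the evidence is thin, so I can't promise the direction for yours.

What you cannot expect is the sum of two benefits, and failure together wouldn't rule out either protein. Alongside receptor plus RIC-3, run one group with NRA-2 added, another with NRA-4 and a third with EMC-6. Inject 12.5 ng of each cRNA in 50 nL and compare 12 to 15 cells per group on day three. Repeat the best in fresh oocytes, and return to the pair only to see whether it can exceed that.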